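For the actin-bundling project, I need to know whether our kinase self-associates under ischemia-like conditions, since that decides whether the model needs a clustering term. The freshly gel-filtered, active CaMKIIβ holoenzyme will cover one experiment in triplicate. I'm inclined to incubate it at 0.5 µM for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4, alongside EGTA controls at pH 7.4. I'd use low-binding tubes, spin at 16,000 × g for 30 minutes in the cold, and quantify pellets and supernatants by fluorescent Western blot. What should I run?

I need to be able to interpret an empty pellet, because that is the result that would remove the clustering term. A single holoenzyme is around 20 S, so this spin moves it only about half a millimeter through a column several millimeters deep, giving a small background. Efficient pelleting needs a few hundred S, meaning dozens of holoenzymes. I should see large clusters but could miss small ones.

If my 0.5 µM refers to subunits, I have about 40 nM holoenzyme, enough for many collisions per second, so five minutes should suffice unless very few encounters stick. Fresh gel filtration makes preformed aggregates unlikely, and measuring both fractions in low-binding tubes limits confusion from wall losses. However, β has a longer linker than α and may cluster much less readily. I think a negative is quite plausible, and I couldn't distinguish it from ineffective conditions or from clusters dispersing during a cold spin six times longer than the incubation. Nor could I distinguish it from clusters too small to pellet, and my estimate leaves plenty of room for those. What force would bring down a handful of linked holoenzymes? At 100,000 × g, everything travels about six times farther, so a 60 S assembly would move roughly a centimeter in thirty minutes. Free holoenzymes would move about three millimeters, giving real background, but the uninduced samples will measure it. I don't know that β makes small clusters, but I can test for them without using more protein.

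I'll clear the stock at 100,000 × g first, so that existing aggregates don't contribute, and set up the induced and control triplicates in equal volumes about a centimeter deep. After the 16,000 × g spin, I'll ultracentrifuge the supernatants at 100,000 × g for 30 minutes and blot both pellets and the final supernatant. An induced increase at either force supports a clustering term, and an increase only in the second pellet would suggest small or loose assemblies.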